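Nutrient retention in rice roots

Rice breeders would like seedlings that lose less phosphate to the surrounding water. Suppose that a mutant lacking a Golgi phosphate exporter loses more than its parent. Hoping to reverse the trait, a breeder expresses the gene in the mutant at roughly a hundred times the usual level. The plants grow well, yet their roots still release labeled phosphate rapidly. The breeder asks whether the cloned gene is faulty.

These plants cannot settle the question. An excess of active exporter can cost as much phosphate as its absence, probably because a small, easily overlooked share reaches the plasma membrane. Growth may recover regardless.

Test two or more native-promoter lines, with expression verified, against parent and mutant. If released label divided by released plus retained label returns to the parental value, the clone is sound. Because transporters differ, assess overexpression separately in the parent, using an empty-vector control. Greater loss there is an added effect of high dosage.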